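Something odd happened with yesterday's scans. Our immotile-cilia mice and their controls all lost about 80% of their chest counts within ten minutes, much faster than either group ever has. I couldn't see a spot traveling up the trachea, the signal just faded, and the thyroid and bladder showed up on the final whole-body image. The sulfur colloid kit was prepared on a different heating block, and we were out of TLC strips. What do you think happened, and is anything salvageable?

Your dose was almost certainly mostly free pertechnetate. It crosses the airway epithelium into the blood within minutes, is taken up by the thyroid and is excreted in urine, which explains the fading without a moving spot in both groups.

There are three causes to consider, likeliest first:

- The different block probably underheated the vial, since a poorly fitting well transfers heat badly whatever the display says. Go back to the old block or use a boiling water bath for the full time on the insert, usually about five minutes.
- The acid may have been missed or the buffer added before heating, either of which prevents colloid formation. Check the preparation record and the order of additions.
- The kit may have been expired or faulty. Change lots and use fresh eluate if a properly boiled preparation also fails.

The quickest check is to put a matching vial of water in that block with a thermocouple and see whether it reaches 95 to 100°C, and how long that takes. If you can borrow strips today, leftover dose should still have enough activity to test.

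Yesterday's scans aren't usable as mucociliary clearance measurements. The remaining 20% may include some colloid, but you can't reliably separate it from unabsorbed pertechnetate and blood background. Exclude the whole session as a tracer failure and keep the images to document why.

The cohort is salvageable, though. If your animal protocol allows repeat imaging, rescan after about three days, which covers twelve half-lives and gives them time to recover from anesthesia. Take a background image first.

Hold off dosing until you have strips. On ITLC-SG in saline, colloid stays at the origin and pertechnetate runs with the front, and you want at least 92% at the origin. Then scan one control mouse and check for thyroid and bladder activity before committing the rest. Stomach activity is less telling because swallowed colloid ends up there too.

Even good colloid may clear in your mutants, because breathing alone can push mucus up the trachea. This isn't seen in every lab, so check your earlier scans. If they show it and you want ciliary transport alone, try dosing and imaging a few spare mice at 37°C immediately after euthanasia, confirming that controls still clear while mutants stop.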